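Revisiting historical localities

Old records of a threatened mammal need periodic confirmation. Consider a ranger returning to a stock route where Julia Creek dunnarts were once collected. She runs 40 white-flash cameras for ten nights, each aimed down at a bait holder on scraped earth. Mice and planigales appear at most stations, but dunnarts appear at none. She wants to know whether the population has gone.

The usual reasoning is that cameras able to record a tiny planigale would surely record a dunnart, but this confuses working equipment with an animal's willingness to approach it. Resident Julia Creek dunnarts can turn up about ten times as often per night in box traps as on such cameras. The cause is unknown.

Judge the survey in three steps.

1. Find the nightly rate, p, for this species and setup on occupied land, dividing independent events by working trap-nights.
2. Compute the chance that n trap-nights would reveal the animal, 1 − (1 − p)^n. A camera rate near 0.0005 gives the ranger less than one chance in five. She should state this and treat the population's fate as unknown.
3. Size the next survey for a desired probability C, using n = ln(1 − C)/ln(1 − p). With box traps at about 0.005, reaching 99% takes some 900 trap-nights. A thin or patchy population needs more, spread over sites and sessions.

The advantage of box traps has not been consistent between labs. Confirm it by using each method in turn on a known population.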